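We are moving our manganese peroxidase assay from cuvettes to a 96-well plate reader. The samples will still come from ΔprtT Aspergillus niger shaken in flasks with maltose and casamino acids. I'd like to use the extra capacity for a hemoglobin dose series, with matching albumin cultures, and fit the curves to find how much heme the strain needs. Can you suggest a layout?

Each well's rate reflects a culture that received protein along with hemoglobin's heme, so your curve cannot measure heme demand. Heme-free soy or milk can deliver the entire boost, while albumin levels off near half and misleadingly implicates heme.

Labs' results conflict, so first plate samples from triplicate flasks with no additive, soy (5 g/L), filtered hemoglobin (2.5 g/L), fresh unautoclaved hemin (500 mg/L), and soy plus hemin. Blank each against untransformed host in that medium. Choose soy if it rivals hemoglobin, with hemin only for added gain. Otherwise, choose the most active condition.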